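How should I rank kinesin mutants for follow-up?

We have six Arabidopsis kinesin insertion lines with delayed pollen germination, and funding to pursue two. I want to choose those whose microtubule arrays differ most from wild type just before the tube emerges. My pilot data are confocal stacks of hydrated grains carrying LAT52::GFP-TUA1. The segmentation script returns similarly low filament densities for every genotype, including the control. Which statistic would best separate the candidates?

Accepted answer: Change the reporter before ranking anything. Hydrated wild-type grains contain microtubule arrays, but tagged tubulin generally shows up there as diffuse fluorescence. Your script is probably measuring background, so a severe mutant could score the same as a healthy control under any statistic.

Don't spend a season rebuilding with native promoters and tubulin mutant backgrounds, because even pollen isoforms remain diffuse in grains that way. EB1 fusions don't work either, and mScarlet-TUB4 or mScarlet-TUB9 helps only once there is a tube.

Transform wild type with LAT52::mCherry-MBD, meaning the microtubule-binding domain of MAP4 with the tag at its N-terminal end. Pick a medium-brightness line with filaments in grains and tubes, make it homozygous, and confirm that germination, growth and fertility are unaffected. Cross that same insertion into all six mutants so that expression is comparable. Then remeasure density at a matched stage and rank by the size of the difference from wild type.

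Not every lab gets the same results with these markers, and MBD can bundle microtubules or favour a subset. Check the starting line against anti-β-tubulin staining of wild-type pollen, and stain your top two mutants before committing the money.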